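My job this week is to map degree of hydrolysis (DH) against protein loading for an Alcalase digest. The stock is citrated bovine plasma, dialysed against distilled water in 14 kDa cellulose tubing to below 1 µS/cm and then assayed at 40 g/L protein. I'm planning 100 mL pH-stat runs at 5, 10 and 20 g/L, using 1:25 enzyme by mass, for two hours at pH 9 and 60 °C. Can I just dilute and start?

Before pipetting, I should think about when a simple dilution series gives the wrong impression. That happens with untreated citrated bovine plasma. Its DH stays roughly a third below that of dialysed plasma at 5 g/L, so the bottom of the series passes for a ceiling when it isn't one.

My stock, though, has already had a thorough dialysis against water. Perhaps that treatment helps by taking out small solutes, or perhaps it does something to the proteins. Either way, it has already happened to this material, and I have no reason to repeat it. The protein assay came afterwards too, so 40 g/L is the right number to work from.

That makes the stock volumes 12.5, 25 and 50 mL, each brought to a final 100 mL. The reactions will contain 0.5, 1 and 2 g of protein, and so need 20, 40 and 80 mg of enzyme. I expect DH near 20% in all three. I'll dilute with water, run them as planned and read the curve at face value.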